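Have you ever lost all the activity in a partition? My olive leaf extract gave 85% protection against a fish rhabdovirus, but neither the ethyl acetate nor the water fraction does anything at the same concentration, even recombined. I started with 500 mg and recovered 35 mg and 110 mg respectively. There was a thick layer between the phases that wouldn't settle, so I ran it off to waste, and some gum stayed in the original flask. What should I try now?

Your activity probably went into the discarded interphase or stayed in the gum, a common way to lose it. You recovered only 29% of the mass, and the inactive recombination argues against separated synergy.

Dissolve the gum in ethanol or DMSO and assay it beside the crude extract, with a cytotoxicity control. Then repeat with 100 mg, dispersed thoroughly in 10% methanol. Centrifuge in solvent-safe tubes to break the emulsion, and keep any interphase as its own fraction. Weigh everything and test each at its share of the original dose, separately and recombined.

If recovery is good but activity still vanishes, suspect degradation, evaporate below 40 °C and compare oleuropein by HPLC before and after. If the emulsion persists, switch to a C18 cartridge with methanol steps.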